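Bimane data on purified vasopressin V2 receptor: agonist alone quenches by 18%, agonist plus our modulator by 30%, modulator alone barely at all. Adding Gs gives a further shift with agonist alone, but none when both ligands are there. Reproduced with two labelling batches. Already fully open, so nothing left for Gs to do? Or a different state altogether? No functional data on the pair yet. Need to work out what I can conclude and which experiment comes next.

My best bet is that the modulator stabilises an active-like state in cooperation with agonist. All I can conclude so far is that it changes the probe's environment in an agonist-dependent way. Bimane reports an ensemble average, so a fully open receptor and one that can't couple could both ignore Gs.

First I'll compare the existing spectra. If agonist plus Gs also reaches about 30%, with the same emission maximum, that favours the same state. A different endpoint hints at a different one.

The next experiment is Gs activation by GTP turnover or GTPγS binding, comparing vehicle, agonist, modulator and both. I'll measure initial rates at low and saturating agonist, with no-receptor controls.

- Faster activation with the pair would support positive modulation and a state ready to couple.
- An unchanged rate would mean Gs still couples and the bimane signal has probably plateaued.
- Slower activation would mean either poor Gs binding or a stable, unproductive complex. A Gs pulldown with and without GTPγS would separate those.

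Detergent, even LMNG/CHS, may suppress coupling with a ligand pair while sparing agonist alone. So if activation drops and the prep is in detergent, I'll repeat all four conditions in bicelles or nanodiscs. Recovery would mean the loss depends on the environment, while loss in lipid and cells too would support a different, poorly coupling state.

Alongside, I'll titrate modulator to check that the extra quench saturates, and confirm that tolvaptan blocks it. The lack of effect alone already argues against an optical artefact. If the purified assay is inconclusive or shows lost coupling, I'll run cAMP curves at several modulator concentrations, keeping V2 expression low so that receptor reserve doesn't hide an efficacy change.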